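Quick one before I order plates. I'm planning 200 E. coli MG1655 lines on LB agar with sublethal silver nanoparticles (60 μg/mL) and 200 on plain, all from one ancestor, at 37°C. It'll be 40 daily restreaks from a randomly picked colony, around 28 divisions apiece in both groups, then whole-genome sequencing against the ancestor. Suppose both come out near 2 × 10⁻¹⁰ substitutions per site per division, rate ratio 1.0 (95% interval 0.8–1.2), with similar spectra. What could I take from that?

Your numbers hang together. Forty transfers at 28 divisions gives 1,120 divisions per line, which across 4.6 million sites means about one substitution per line. Roughly 200 per group is consistent with your interval.

The main thing I'd weigh is whether silver favours resistant mutants within each colony and skews what you recover. Picking a random colony daily resets each line to one cell, so only large fitness effects shift a mutation's chances much. Resistance targets are also a tiny part of the genome. Distorting this comparison would take dozens of selected substitutions, which would tend to raise the treated count and cluster in genes such as cusS or ompR. You can check that in the sequences, but equal rates, similar spectra and matched divisions give little reason to expect it. Hiding a real increase would require silver to purge a sizeable share of otherwise harmless mutations, which is less likely still.

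You could conclude that these particles, at 60 μg/mL in LB agar, don't detectably change MG1655's substitution rate, with increases beyond about 20% disfavoured. There would be no large spectrum shift either, although 200 events per group can miss changes in rare classes. Indels and rearrangements need their own analysis. I'd order the plates.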